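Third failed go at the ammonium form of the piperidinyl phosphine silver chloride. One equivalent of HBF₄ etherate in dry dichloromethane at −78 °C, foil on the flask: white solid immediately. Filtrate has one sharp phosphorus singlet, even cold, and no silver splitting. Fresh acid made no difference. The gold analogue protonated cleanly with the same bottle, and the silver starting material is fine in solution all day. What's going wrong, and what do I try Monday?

Most likely the acid is stripping off the phosphine and the solid is silver chloride, so try cold HCl instead. A sharp, unsplit cold singlet points to silver-free ligand. Silver binds phosphines much more loosely than gold does, and precipitation drives its loss, so your bottle is probably fine. The alternative is that your salt has precipitated, leaving only a little ligand or oxide in solution.

On Monday, I would work in this order:

1. Test the solid. Silver chloride darkens in light and won't dissolve in CD₃CN. If it dissolves there or in DMSO-d₆ and shows phosphorus and ligand proton signals, you may already have your product.
2. Run the filtrate without proton decoupling. A doublet near 500 Hz means protonation at phosphorus. Otherwise, compare it with acidified free ligand and the oxide.
3. If silver was lost, add one equivalent of 4 M HCl in dioxane (0.25 µL per µmol) to 10 mg of complex in CD₂Cl₂ at −78 °C. Chloride appears to keep silver bound as a soluble ammonium/P–AgCl₂⁻ zwitterion. Transfer cold and look for an NH signal and a phosphorus doublet that survives proton decoupling. Start at −70 °C, warming to −60 and then −50 °C if the signal is featureless. It may decompose above that, though your ligand's limit could differ.
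4. If you need the simple AgCl cation, your fairly basic amine may allow one equivalent of a milder acid, such as pyridinium tetrafluoroborate in acetonitrile, added slowly.
5. If silver chloride still forms, remove chloride from the system. Protonate the free ligand with one equivalent of HBF₄, then add it to AgBF₄ in the dark, using two ligands per silver. This gives a different complex.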